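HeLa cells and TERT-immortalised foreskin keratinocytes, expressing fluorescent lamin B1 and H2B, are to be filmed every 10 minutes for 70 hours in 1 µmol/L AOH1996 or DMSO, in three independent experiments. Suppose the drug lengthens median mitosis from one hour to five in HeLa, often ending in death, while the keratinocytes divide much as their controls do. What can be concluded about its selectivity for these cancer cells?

At 1 µmol/L, AOH1996 selectively disrupts mitosis in HeLa cells compared with these non-transformed keratinocytes, causing prolonged arrest that often ends in death.

Each line is judged against its own DMSO control, and a change from one hour to five is easily resolved with 10-minute frames across three experiments. The keratinocytes also keep dividing during the 70 hours, so they have not escaped simply by failing to enter mitosis.

Might telomerase immortalisation have made them unusually resistant? TERT chiefly maintains telomeres and extends replicative lifespan, and such cells generally retain a working spindle and spindle checkpoint. To create this contrast, it would have to abolish a fourfold or greater mitotic delay that the parental cells would otherwise suffer, and there is little reason to expect that. Protection from death alone would still leave long mitoses visible in the films. The keratinocytes are therefore a reasonable comparator, and the result supports selectivity for HeLa over them at this concentration and exposure time.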